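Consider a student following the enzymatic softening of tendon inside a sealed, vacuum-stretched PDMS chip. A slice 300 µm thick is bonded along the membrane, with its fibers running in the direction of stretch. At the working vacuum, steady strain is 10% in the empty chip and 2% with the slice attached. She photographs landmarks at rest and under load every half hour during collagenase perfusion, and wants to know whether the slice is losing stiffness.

The first question is whether the specimen carries enough load to affect the stretch. A soft epithelium often does not, although it can still slow the chip's recoil. In that case, one fits the retardation time after pressure release and compares it with a cell-free baseline. That approach has a mixed record across laboratories and needs checking with seeded and stripped chips.

Here the tendon cuts strain to a fifth of the empty value. Its stiffness is plainly visible, so the ordinary static comparison is appropriate and the photographs are sufficient.

Calculate strain as ε = (L − L₀)/L₀, where L₀ is the resting landmark spacing and L is the spacing once movement has stopped. Use the same vacuum throughout, and plot strain against digestion time alongside a chip perfused with buffer alone. A rise from 2% toward 10%, beyond the scatter of repeated loadings and any drift in the control, indicates softening. Confirm that the slice remains bonded, because detachment would also let the membrane stretch farther.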